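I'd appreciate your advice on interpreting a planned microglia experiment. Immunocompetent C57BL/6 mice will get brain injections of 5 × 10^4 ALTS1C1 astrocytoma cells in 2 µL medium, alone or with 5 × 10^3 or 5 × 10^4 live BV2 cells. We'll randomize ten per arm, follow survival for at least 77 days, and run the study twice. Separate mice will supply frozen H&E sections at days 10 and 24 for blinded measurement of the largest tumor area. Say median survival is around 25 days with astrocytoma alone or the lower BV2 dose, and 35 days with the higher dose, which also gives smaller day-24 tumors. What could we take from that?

An astrocytoma cell first waits in a crowded suspension, at 25 million cells per mL alone or 50 million with the higher BV2 dose. If left warm, it runs short of oxygen and sits in acidifying medium, faster in the mixture, so fewer viable cells might reach the brain. However, assuming a rough doubling time of two to three days, a ten-day delay would require losing about 90% or more of the inoculum in that arm alone. That is unlikely with cells kept cold, resuspended and injected promptly.

A BV2 cell arrives in a fresh wound, still driven to divide by v-raf and v-myc, and could form a mass that H&E would count as tumor. Such growth would tend to enlarge lesions and shorten survival, most strongly at the higher dose. The supposed results go the opposite way, so BV2 outgrowth could mask some benefit but would not readily create it.

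Over the following days, that cell encounters debris, dying neighbors and host leukocytes. Although of C57BL/6 origin, it is culture-adapted and carries retroviral antigens, so it may become inflammatory or be rejected, drawing an immune attack onto adjacent astrocytoma cells. It may be gone well before day 24. This could account for much of the effect, but would still be a real consequence of co-injection. It limits claims about mechanism and about resident microglia.

If both runs agree, the supported conclusion is that BV2 co-injection at 1:1 restrains ALTS1C1 tumor establishment or growth and extends median survival by about ten days, or 40%, with no evident benefit at 1:10. The smaller tumors support that reading, and deaths of the worst-affected controls before day 24 would tend to understate the size difference. Extending the claim to normal microglia would require primary microglia, with killed BV2 and unrelated-cell controls to test specificity.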